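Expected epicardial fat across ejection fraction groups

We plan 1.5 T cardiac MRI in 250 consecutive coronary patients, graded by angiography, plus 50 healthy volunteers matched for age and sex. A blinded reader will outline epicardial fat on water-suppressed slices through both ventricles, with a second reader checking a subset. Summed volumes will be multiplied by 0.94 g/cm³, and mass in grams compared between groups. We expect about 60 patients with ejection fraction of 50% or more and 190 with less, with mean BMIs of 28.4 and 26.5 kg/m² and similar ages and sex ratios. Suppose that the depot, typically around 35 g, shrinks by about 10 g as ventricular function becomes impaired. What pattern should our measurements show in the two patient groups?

Let's put roughly 35 g on the board for preserved function and 25 g for impaired function, then ask what else differs between the groups. Age and sex are similar, but the impaired group is 1.9 BMI units leaner, and leaner people generally carry less epicardial fat. Could that produce our difference on its own?

The BMI gap is about 7%. If the depot scales proportionally, we get about 2.5 g, and if it scales with total body fat, perhaps 4 g. To explain all 10 g we would need over 5 g per BMI unit, about 15% of the depot for each unit, which is implausibly steep. So general adiposity may contribute a few grams, in the same direction as the proposed effect. Some of that weight loss could also be a consequence of heart failure, so adjusting for it answers a slightly different question.

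Next we ask whether measurement error cancels. Impaired ventricles are often dilated, spreading the same fat more thinly, and thin rims are harder to outline. Both readers could share that bias. However, we are summing volumes through both ventricles, which avoids the main weakness of a single thickness measurement, and much of the fat lies in the grooves, where it remains visible. We would have to miss nearly 30% of the depot selectively to mimic the effect, whereas a small loss is more plausible. The density factor is common to both groups and cannot change their order.

We should therefore see less epicardial fat in patients with ejection fraction below 50%, roughly 25 g against 35 g, with overlapping individual values. The raw gap could be a few grams larger if the BMI effect comes on top of the assumed shrinkage. We would report both raw and BMI-adjusted differences, expecting adjustment to narrow the gap modestly and leave the impaired group clearly lower.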